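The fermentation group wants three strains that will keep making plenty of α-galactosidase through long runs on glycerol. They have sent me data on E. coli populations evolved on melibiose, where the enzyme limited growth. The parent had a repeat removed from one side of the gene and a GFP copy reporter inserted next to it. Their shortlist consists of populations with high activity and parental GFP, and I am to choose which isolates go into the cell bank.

A selected gene can multiply while the reporter next door stays single, because only the gene pays its way and some duplications need no repeat. Such arrays gain or lose copies at around 10^-3 to 10^-1 per generation. If I bank one, its output could fade on glycerol.

My choice therefore rests on α-galactosidase gene dosage. From each shortlisted population I will isolate a strong and a parent-like producer, sparing them unselected passages. Using primers close to 100% efficient, I will find the Ct gap, target minus a remote single-copy control, and calculate copies as 2 raised to (parent's gap minus isolate's gap). Repeated parent samples define the acceptable band.

Alongside that, I will read each promoter's sequence and divide blank-corrected fold activity, measured off selection, by copies. Amplified isolates near one owe their gain to dosage. Those well above may also carry a useful mutation.

I will bank single-copy isolates whose promoter change reproduces the gain in the parent. Unexplained ones wait for upstream and trans-acting checks. I may end up with fewer than three.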